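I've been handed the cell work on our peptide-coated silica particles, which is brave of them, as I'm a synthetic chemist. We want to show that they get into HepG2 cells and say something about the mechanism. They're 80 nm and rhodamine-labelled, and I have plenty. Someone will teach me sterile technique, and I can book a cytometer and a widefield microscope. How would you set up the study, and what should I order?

Establish entry first, then tackle mechanism.

1. Order HepG2 cells, MEM, serum, PBS, trypsin, collagen-coated imaging dishes, 24-well plates, Hoechst, green membrane stain, LysoTracker Green, far-red viability dye, green-labelled transferrin and 70 kDa dextran, chlorpromazine and EIPA.
2. Check particles in medium for aggregation and dye leakage, which can mimic uptake.
3. Compare coated and uncoated particles by flow at 10, 30 and 100 µg/mL for one and four hours, including untreated cells.
4. Flow also counts surface particles, so include a 4°C binding control and image for lysosomal overlap.
5. Pretreat for 30 minutes with chlorpromazine (10 µg/mL, clathrin) or EIPA (50 µM, macropinocytosis), keeping them present during one hour's uptake. Check viability, and verify inhibition with transferrin and dextran respectively.
6. Repeat on three days, and confirm hits by siRNA, since inhibitors are unselective.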